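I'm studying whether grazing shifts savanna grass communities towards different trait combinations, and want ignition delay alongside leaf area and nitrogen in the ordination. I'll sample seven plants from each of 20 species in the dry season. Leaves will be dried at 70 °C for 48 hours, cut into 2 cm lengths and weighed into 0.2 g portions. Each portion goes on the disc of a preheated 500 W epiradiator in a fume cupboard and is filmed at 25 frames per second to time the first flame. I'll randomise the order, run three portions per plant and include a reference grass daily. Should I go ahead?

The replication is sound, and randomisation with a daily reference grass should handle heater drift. Filming resolves 0.04 seconds, but will the delay be long compared with the time it takes to put a portion down? Thin, oven-dried leaves have little mass to warm and no water to evaporate, and yours will touch the heater. That suggests very short delays, although it cannot tell us how short. There is experimental evidence, though not much, that fine grass on a 500 W disc can flame essentially at once. Your ordination would then receive placement noise in place of species differences, and more portions or faster filming would not help.

Reduce the heating before going ahead. Support the leaves on 2 mm wire mesh about 1 cm above the disc, aiming for 370–400 °C at the empty mesh. Try spare portions of your finest and coarsest grasses, adjusting the height until the fastest delay clearly exceeds placement time and the slowest sample still flames. Then fix that geometry and run the design as planned.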